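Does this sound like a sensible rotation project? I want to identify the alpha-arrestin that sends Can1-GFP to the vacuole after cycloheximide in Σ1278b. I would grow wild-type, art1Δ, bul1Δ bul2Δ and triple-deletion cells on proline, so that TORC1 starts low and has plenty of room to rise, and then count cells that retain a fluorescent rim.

Keep the strains, but grow them on ammonium. On proline, the little evidence available suggests that Can1 leaves the surface without either Art1 or Bul1/2, so all four strains could look alike. TORC1 already has room to rise on ammonium, where cycloheximide still increases Npr1 phosphorylation.

With wild-type Can1-GFP under the GAL1 promoter, use minimal medium at pH 6.1 and 29 °C, with 10 mM ammonium sulfate and 2–3% galactose. Arginine must stay out because it causes endocytosis mainly through Art1. Skip lysine and histidine as well, since they may make Can1 recognizable to Art1.

After one hour in 3% glucose, split each culture and give half 50 µg/mL cycloheximide. Count rims in both halves three hours later. The treated wild type and art1Δ will move the signal to the vacuole, whereas the double and triple mutants will keep their rims, because the ubiquitylation here depends on Bul1/2.

When you present the adaptor requirement, put "on ammonium without Can1 substrates" in the same sentence.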